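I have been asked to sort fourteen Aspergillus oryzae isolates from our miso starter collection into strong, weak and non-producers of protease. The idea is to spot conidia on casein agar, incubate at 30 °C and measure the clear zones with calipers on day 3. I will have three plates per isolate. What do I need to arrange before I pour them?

I should follow the 3 days at 30 °C with 7 days at 4 °C, and score then. A. oryzae grows over its own halo in the incubator, so a day 3 reading could make me underrate or miss a producer. The cold week gives readable halos, though it isn't proven better than earlier scoring or another hold length. I also need nitrate-free skim milk plates, since a weak producer can clear those and leave casein blank. I'll book the fridge, include a known producer and assay supernatants before calling any isolate a non-producer.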